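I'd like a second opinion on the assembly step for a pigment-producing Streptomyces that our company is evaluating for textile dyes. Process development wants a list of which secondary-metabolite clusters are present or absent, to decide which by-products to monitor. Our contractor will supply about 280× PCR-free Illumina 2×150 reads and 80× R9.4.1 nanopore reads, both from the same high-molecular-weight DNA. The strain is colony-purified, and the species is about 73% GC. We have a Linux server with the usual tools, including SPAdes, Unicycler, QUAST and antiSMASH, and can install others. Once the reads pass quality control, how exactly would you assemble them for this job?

With both read types available, Unicycler hybrid assembly is the customary choice, and it would normally give a nearly complete bacterial genome. For it to give a wrong cluster list here, real sequence would have to be lost, broken or misjoined.

Coverage dropout at 73% GC is one route, although PCR-free libraries at 280× make it less serious. Mixed strains and mismatched samples are unlikely with a purified colony and one DNA preparation. Repeats are harder to dismiss. Modular polyketide synthase and nonribosomal peptide synthetase genes can contain nearly identical stretches far longer than an Illumina insert. Unicycler builds a short-read graph and then bridges it, so unresolved or wrongly bridged modules could split or distort the very clusters being counted. Nanopore reads at 80× should span most of these directly. Their weakness, small indels that disrupt gene calls, is largely correctable with the Illumina data.

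That favors assembling the long reads first. Run Flye with the nano-hq setting for recent super-accuracy basecalls, or nano-raw for older calls. Polish with Medaka using the matching R9.4.1 model, then with Polypolish using all alignments of each Illumina read, and finally with pypolca in careful mode. Expect a linear chromosome, possibly with linear plasmids, and leave these uncircularized. Terminal inverted repeats may collapse into one copy at double depth, which changes copy number without removing a cluster from the list.

Because absence is part of the deliverable, one completeness check is worthwhile. Assemble the Illumina reads separately with SPAdes and recover any well-covered Streptomyces contigs missing from the Flye result, since QUAST contiguity figures cannot reveal an omitted plasmid or chromosome end.

The recommendation, with fairly high confidence, is to run antiSMASH on the polished Flye assembly plus those recovered contigs, calling a cluster absent only when neither contains its core genes.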